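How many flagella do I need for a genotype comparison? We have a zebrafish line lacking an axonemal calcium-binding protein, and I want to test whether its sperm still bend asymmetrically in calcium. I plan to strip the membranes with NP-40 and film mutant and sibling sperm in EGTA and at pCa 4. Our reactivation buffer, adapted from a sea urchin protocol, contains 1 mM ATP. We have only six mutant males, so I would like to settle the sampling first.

Settle the ATP first, because at 1 mM you may have no beating flagella in calcium for either genotype. Extra ATP speeds the beat but restarts fewer zebrafish sperm, and at pCa 4 even 150–200 µM can stop them all. EGTA samples tolerate more, so they can mislead you.

Using spare wild-type males, try 50, 100, 150 and 200 µM ATP in both 0.1 mM EGTA and 0.1 mM CaCl₂. Include 50 µM ADP throughout to reduce variation in frequency. Count the fraction beating separately from speed, and take the level giving the most steadily beating cells in calcium. Expect something near 50 µM, although the evidence for that is narrow and your own counts should decide. Use it for every group.

Then film head-attached sperm at about 100 frames per second, trace at least five frames across a cycle, and fit pooled tangent angle against arc length as θ(s) = κs + b. Compare the calcium-induced change in |κ| between genotypes, reporting the fraction beating too. Around ten flagella per group is a reasonable pilot, but size the final experiment from the variation between males.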